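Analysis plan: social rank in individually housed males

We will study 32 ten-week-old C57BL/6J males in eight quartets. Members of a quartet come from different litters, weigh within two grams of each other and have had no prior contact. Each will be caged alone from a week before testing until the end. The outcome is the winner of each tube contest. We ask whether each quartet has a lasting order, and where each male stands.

Ranks will be estimated only after territorial experience, because tube contact alone is unlikely to settle strangers within a week. Each quartet will complete twelve 45-minute resident-intruder encounters across six days under dim red light, with every male hosting every other once.

The predictor will be A/(A+B), where A is a male's time spent fleeing, avoiding, curling up or fending upright, and B is his opponent's. We expect higher values to accompany lower rank. Attacks and weight will not be used to assign status.

Tube testing will follow for at least seven days, with two daily round robins in opposite orders. We will plot Elo ratings and score stability between rounds from zero (every rank changes) to one (none changes). Consecutive repeats of each pair's outcome will be counted, capped at four and reset to zero on reversal. A hierarchy will be accepted when both measures exceed coin-flip simulations and ranks persist for at least four round robins.

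Support comes from one laboratory and other reports are mixed, so we will verify and report stabilization for every quartet.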